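A glance at a fly gut carrying the standard Notch reporter suggests that its stem cells have no Notch signaling. They do, but the reporter registers only their strongly signaling neighbors. A more sensitive reporter reveals both populations.

The beta form of the enzyme CaMKII is similarly misjudged. A spin that pellets clusters of the alpha form leaves most beta clusters suspended, probably because they are smaller or looser. A harder spin recovers them. In both cases, a test suited to a strong responder turns "less" into "none".

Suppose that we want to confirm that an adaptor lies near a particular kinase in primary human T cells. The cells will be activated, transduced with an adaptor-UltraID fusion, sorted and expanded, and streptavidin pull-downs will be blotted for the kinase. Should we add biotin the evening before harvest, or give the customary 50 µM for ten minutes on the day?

The customary pulse was established in cell lines, and a borrowed setting can leave a less responsive system at background. Cell lines correspond to the bright neighbors and the alpha clusters, and the pulse to the reporter and the gentle spin. If T cells are the weaker case, the kinase band will be missing and a real association dismissed.

The analogy cannot supply the conditions, but expanded primary T cells are known to be able to stay blank after this pulse. Choose the evening addition, starting at 500 µM biotin for 16 hours at 37°C in normal biotin-containing medium. Include GFP-UltraID and no-added-biotin controls, since long labeling may raise background, and wash thoroughly before lysis so that free biotin does not occupy the beads.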